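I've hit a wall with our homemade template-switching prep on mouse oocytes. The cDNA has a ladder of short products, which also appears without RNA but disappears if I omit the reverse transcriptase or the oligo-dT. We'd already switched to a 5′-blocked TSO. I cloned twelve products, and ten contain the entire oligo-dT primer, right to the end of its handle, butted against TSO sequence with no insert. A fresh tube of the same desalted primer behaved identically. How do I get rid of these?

Block the 5′ end of the oligo-dT primer too. Most likely, the reverse transcriptase is copying free primer as a template, reaching the end of its handle, adding Cs and switching onto the TSO. Blocking the TSO leaves that route open, and a fresh tube of the same primer would behave identically.

1. Order the primer HPLC-purified with 5′ biotin-TEG, whose bulk should hinder that switch. If you select 5′ ends on streptavidin, this is still fine provided the final PCR needs a handle unique to the TSO. Otherwise, try a few 5′ abasic spacers.
2. Titrate it to a half, a fifth and a tenth of your current concentration, because oocytes leave nearly all of it unused.
3. Clean up with 0.7 to 0.8× beads after PCR, and use the fewest cycles that give enough cDNA.

Your clones offer the quickest check. TSO joined at the handle end supports this mechanism. TSO joined at the T tract means the primer is being extended directly onto the TSO, in which case lowering the primer will matter more than blocking it.

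The block may not remove the whole ladder, so before spending more oocytes, compare old and blocked primers using no RNA and a few hundred picograms of good mouse RNA. Choose the condition that loses the ladder while keeping the long cDNA.

If a ladder remains, halve the TSO and add a bead cleanup before PCR, checking recovery. Exonuclease I after reverse transcription stops leftover primer feeding the PCR, but will not remove duplex products already made.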